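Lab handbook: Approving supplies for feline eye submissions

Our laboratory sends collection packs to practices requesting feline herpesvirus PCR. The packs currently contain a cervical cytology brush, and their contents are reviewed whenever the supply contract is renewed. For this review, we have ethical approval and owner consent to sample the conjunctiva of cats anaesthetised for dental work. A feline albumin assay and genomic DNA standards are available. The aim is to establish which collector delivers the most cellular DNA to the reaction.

1. Choose a small flocked swab as the leading candidate. Expect around fivefold more host DNA from healthy cat eyes than a cervical brush provides, even in motionless patients. Abrasiveness predicts yield poorly because cells must be reached, carried and released as well as dislodged. Better fit and denser fibres are plausible but unproven reasons for the advantage.

2. Plan for about 8 × (SD/difference)² + 2 cats, which gives 80% power. With an assumed SD of 2 cycles for paired differences, detecting 1.5 cycles requires 17. Book extras to cover exclusions.

3. Leave out cats with inflamed eyes, because inflammatory cells contribute host DNA. Remove any that test positive for the infection too.

4. Swab one eye and brush the other, assigning sides at random, so each cat is its own control.

5. Treat both samples like routine submissions, for example by storing them dry at −20 °C and extracting with a buccal swab kit into 50 µL. Release during extraction is part of performance.

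6. Measure albumin in duplicate against a standard curve. This single-copy gene stands in for cell number, and the curve supplies the efficiency E, which equals 1 at perfect doubling.

7. Subtract mean swab Ct from mean brush Ct within each cat, since overlapping raw values can conceal a consistent gap. Check these ΔCt values for normality and run a paired t-test.

8. Report (1 + E)^(mean ΔCt) with its confidence interval. Ratios above 1 favour the swab.

9. Confirm that tenfold dilution adds about 3.3 cycles for each device, because inhibition can mimic poor collection.

10. Approve the better collector for this workflow only. Support for the swab is narrow, and other brush sizes, kits or diseased eyes may behave differently. This procedure establishes neither smear quality nor diagnostic sensitivity, and the latter needs infected animals.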